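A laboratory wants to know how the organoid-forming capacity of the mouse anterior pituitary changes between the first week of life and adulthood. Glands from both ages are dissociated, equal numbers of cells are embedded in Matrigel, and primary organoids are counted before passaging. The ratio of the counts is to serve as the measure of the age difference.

Write the expected count as N × f × p, where N is cells seeded, f is the stem cell fraction, and p is the chance that a stem cell forms an organoid. At equal seeding:

Neonatal/adult ratio = (neonatal f ÷ adult f) × (neonatal p ÷ adult p).

A shared medium cancels out only if it scales p equally at both ages. Factor-rich adult medium selectively depresses neonatal p, dragging the ratio toward one.

Medium must therefore become an experimental variable. Divide at least three independent preparations per age between complete medium and supplemented serum-free base containing only RSPO1, EGF, SB202190 and cholera toxin at established doses. Take the main ratio from this reduced medium, and test the age-by-medium interaction with preparation as a random effect.

A ratio also rises when its denominator falls, so verify that adult counts hold while neonatal counts climb. Finally, estimate f by SOX2 staining of the starting suspension and calculate p as count ÷ (N × f).

The evidence covers only week-old pups, so confirm this pattern in your own cultures.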